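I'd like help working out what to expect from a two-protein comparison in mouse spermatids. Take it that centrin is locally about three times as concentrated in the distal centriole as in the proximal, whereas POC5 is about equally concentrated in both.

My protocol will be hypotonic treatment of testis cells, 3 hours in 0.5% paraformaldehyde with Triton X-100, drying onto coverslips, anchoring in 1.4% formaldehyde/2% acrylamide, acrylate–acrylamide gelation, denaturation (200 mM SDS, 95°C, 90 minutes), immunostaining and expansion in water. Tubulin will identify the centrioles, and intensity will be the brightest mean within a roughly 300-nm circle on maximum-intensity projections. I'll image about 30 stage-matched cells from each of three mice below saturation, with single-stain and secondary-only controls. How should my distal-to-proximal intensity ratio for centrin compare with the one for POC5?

Your distal-to-proximal ratio should be clearly higher for centrin, at roughly 3, against roughly 1 for POC5. Your readout samples the brightest local signal, so it should broadly follow local concentration, and each antibody's overall brightness cancels within its own ratio.

The distal centriole is remodelled in spermatids, so you might wonder whether anchoring, denaturation and expansion retain or expose protein differently there. However, both centrioles sit together in the same cell and gel, and 90 minutes in hot SDS largely removes the packing differences that could hide epitopes. Any general difference in retention or expansion would shift both proteins' ratios together, as would most effects of shape and orientation. To erase the contrast, processing would have to favour one protein in one centriole by about threefold, which is unlikely for two binding partners in the same scaffold.

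Subtract background, calculate the ratios within each cell and summarise them by mouse. Blur and residual background may pull centrin somewhat below 3, but it should exceed POC5 in all three animals.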